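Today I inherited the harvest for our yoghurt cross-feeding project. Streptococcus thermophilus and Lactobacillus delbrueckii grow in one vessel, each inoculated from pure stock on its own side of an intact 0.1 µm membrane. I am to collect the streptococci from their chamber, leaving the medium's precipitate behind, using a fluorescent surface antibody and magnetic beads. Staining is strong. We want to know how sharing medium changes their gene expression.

My first thought on seeing two species is whether lactobacilli could end up in my eluate. That can happen when cells mingle: one species adheres to another, and the magnet holds both even though the antibody recognises only one. For a mingled culture, I would follow bead binding with 0.25% trypsin-EDTA, allow 15 minutes at 37 °C to loosen the attachments, and only then run the column.

But adhesion requires contact, and these populations have never touched. The membrane passes dissolved nutrients and holds back cells. My chamber therefore has no lactobacilli for the streptococci to carry along.

I will use the ordinary procedure. A warm protease incubation would have no foreign cells to remove, and it could disturb the expression pattern I am trying to measure.

My plan is to label, wash, bind the beads, wash again and load the conditioned column in its magnet. After three rinses, I will lift it out and elute. I will set aside a little eluate and flow-through for the routine recovery count and extract RNA promptly.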